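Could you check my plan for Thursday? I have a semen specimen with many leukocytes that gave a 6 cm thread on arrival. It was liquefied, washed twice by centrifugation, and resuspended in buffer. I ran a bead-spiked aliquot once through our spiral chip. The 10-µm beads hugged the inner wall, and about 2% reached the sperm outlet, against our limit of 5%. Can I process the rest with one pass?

Yes, use one pass. Extra conditioning passes matter when viscous semen enters the chip unwashed. In that case, gel-like material seems to survive dilution and push leukocyte-sized particles into the sperm outlet until recirculation clears it. Your cells were washed twice and are now in buffer, so the thread length on arrival no longer describes what you are loading. Your beads also sit where they should. Run the remainder at the same concentration and flow rate, collect the outer output, and do your usual sperm and leukocyte counts.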